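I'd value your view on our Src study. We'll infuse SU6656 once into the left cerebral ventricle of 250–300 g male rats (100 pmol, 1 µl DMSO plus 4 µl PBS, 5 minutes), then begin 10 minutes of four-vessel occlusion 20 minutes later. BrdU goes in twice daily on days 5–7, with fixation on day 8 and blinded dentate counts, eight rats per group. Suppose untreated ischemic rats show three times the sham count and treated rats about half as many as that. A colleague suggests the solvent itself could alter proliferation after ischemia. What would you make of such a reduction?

I start with what BrdU records, which is DNA synthesis on days 5–7, long after the infusion. If SU6656 did nothing, I would expect treated rats to stay near three times sham, unless the solvent or infusion removed about three quarters of the ischemic increase.

Could DMSO do that? It is biologically active and is present around the time of occlusion. However, 1 µl dispersing into roughly 300 µl of cerebrospinal fluid falls to well below 1%, and that fluid turns over within hours. The total is about 4 mg/kg, far below usual systemic neuroprotective doses. Brief irritation near the needle is plausible, but halving dentate proliferation nearly a week later is unlikely. Untreated rats don't formally test this, so I would include a vehicle-infused ischemic group, expecting it to remain near three times sham.

I then ask which cells supply the signal. Dividing microglia and astrocytes take up BrdU as progenitors do, so less injury and less glial reaction could lower the count. That matters most in the hilus, where neurons are vulnerable. Granule cells largely survive ten minutes of ischemia, and labelled cells in the subgranular zone should be mainly progenitors, so scoring that zone separately deals with most of this concern. DNA repair incorporates too little label to be a likely explanation.

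I would read the reduction as most likely a real effect of SU6656 on ischemia-induced dentate proliferation, consistent with a role for Src-family kinases, and I would not attribute it to the solvent. Because the single dose precedes occlusion, it points to an early event, either signalling or the injury that prompts later proliferation. Hilar and CA1 survival in adjacent sections would help distinguish those, while a claim about new neurons would need cell markers and longer survival.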